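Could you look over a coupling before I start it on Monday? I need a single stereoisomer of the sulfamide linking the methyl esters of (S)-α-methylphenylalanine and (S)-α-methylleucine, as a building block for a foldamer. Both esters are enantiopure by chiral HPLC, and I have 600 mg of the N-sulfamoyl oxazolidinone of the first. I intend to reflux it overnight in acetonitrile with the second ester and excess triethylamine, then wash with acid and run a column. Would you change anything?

Go ahead with the reflux as planned, and follow the disappearance of the oxazolidinone by TLC or LC-MS. Both partners are hindered, so let conversion decide when you stop.

Long heating with excess amine base is a concern when an amino ester has a hydrogen on its α-stereocentre. That proton can probably be removed and returned on either face, so enantiopure starting materials can give a mixture of diastereomers. For such esters, it is better to make the sulfamoyl chloride without base and couple it cold.

Both of yours carry a methyl group in place of that hydrogen. Triethylamine has no proton to remove from either stereocentre, and the configurations you put in will be retained. Changing routes would gain you nothing stereochemically, and you have no need to prepare a reference diastereomer.

When the reaction is finished, evaporate the acetonitrile, take up the residue in ethyl acetate, and wash with 1 M hydrochloric acid and brine. Dry, chromatograph, and confirm identity and purity by proton NMR, carbon NMR and mass spectrometry as usual.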